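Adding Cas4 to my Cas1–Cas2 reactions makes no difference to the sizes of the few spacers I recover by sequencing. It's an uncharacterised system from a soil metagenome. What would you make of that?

I wouldn't conclude yet that Cas4 is inactive. A few spacers can't reveal a modest shift, and Cas1 and Cas2 select for lengths they can integrate, so the sizes may match even when Cas4 works. Its effect may show more clearly in PAM choice, orientation or yield.

I would consider these explanations in order:

1. The readout is too thin. Sequence junction amplicons to obtain at least a few thousand events per condition, ideally in triplicate with unique molecular identifiers. Compare cut positions, flanking motifs and orientation, and check lengths against the native array.

2. The substrate gives Cas4 nothing to recognise. Mature prespacers need no trimming, and longer ones may lack this system's PAM. Try a duplex near the expected mature size with one short overhang and one 15-nt 3′ tail containing a randomised stretch. Matches between native spacers and viral sequences may suggest the PAM.

3. Cas4 is inactive, inhibited or isn't joining the complex. Look for a yellow-brown colour and absorbance near 400 nm, test cleavage of single-stranded DNA with magnesium and manganese, and try a pull-down with Cas1 and prespacer. Some Cas4 proteins need Cas1, but in type V-A, separately purified Cas1 can block Cas4. As yours is unknown, compare mixing everything at once with giving the prespacer up to 5 µM Cas4 alone for 30 minutes first. Coexpressing the three proteins is the best next step if binding is poor. Check that the metagenomic gene is complete, too.

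4. Another nuclease is doing the trimming. If long tails shorten without Cas4, add gel filtration or heparin purification to the Cas1 and Cas2 preps.

The quickest informative experiment is to follow a labelled, long-tailed substrate on a 12 to 15% urea gel at 0, 15 and 60 minutes. Use roughly 1 µM proteins and 50 nM DNA, comparing no protein, Cas4 alone, Cas1 and Cas2, all three, and all three with catalytically dead Cas4. A discrete band requiring active Cas4 shows processing, although a randomised substrate may give only a faint one.

If that stays ambiguous, express the module with its leader and one repeat in E. coli, with and without Cas4, and sequence the expanded arrays.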